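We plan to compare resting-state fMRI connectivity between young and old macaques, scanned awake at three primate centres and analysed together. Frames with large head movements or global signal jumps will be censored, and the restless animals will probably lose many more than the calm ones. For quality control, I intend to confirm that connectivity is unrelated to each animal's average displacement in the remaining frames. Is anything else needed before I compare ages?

Test connectivity against the amount of data each animal lost. After denoising, correlate every connection across animals with censored frame count and proportion retained, as well as mean displacement. Shuffle animals to build a null distribution for each measure, and aim for the customary overlap of more than 95% between observed and null correlations. Do this per centre and for the combined sample.

Your average omits everything you censored. In human resting-state data processed with CONN, connectivity can pass on that average and still vary with frame loss. Heavily censored individuals may have noisier or biased estimates, or one or two unusual individuals may be driving the correlations in a small sample. If your monkeys behave similarly and one age group fidgets more, frame loss would enter your age comparison.

Drop animals with corrupted images, failed normalisation or a retained proportion below Q1 − 3 × IQR, taking the first quartile and interquartile range from the whole dataset. The benefit could differ in macaques, so repeat all three tests, and fix your sample before comparing ages.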